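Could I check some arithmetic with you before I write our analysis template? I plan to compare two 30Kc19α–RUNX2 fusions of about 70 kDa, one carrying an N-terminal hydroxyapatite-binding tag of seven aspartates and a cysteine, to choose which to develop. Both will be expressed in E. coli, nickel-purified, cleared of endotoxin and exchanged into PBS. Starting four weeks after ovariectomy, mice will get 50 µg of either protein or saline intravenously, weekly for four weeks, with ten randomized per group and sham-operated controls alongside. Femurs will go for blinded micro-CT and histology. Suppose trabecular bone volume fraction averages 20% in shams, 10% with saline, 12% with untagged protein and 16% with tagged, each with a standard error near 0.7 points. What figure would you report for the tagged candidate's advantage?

Ovariectomy leaves a deficit of 20 − 10 = 10 percentage points. The untagged protein recovers 2 points relative to saline and the tagged protein recovers 6, so the direct difference is 4 points. For independent groups, its standard error is √(0.7² + 0.7²), or about 1.0, giving a 95% interval of roughly 2 to 6.

One concern is that the acidic tag could change the fusion's cell entry or osteogenic activity, in addition to its binding to bone. That would matter if the whole gain were attributed to targeting. The purpose, however, is to choose between two molecules, and any change in intrinsic activity is part of the candidate being chosen. The tag also adds only about 0.9 kDa to 70 kDa, so equal masses differ in molar dose by just over 1%, far too little to explain the gap.

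A second concern is the temptation to report a threefold effect, from 6 divided by 2. The denominator has a standard error of about 1 point and is barely distinguishable from zero, which makes that ratio too unstable for a headline figure.

The figure to report is a 4 percentage point advantage in trabecular bone volume fraction over the untagged protein (16% versus 12%; 95% interval about 2 to 6). As context, the tagged protein closes about 60% of the gap between saline and sham, against 20% for the untagged. This supports developing the tagged candidate on efficacy at this dose and schedule.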